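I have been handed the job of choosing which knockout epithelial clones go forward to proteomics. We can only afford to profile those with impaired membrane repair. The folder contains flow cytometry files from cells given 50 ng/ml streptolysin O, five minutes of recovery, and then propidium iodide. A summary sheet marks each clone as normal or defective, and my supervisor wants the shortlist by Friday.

Ordinarily I would rank clones by events beyond the valley, but that scores partial resealing as success and could discard real candidates. I will look for displaced dim peaks and intermediate cells, then recount everything above each clone's no-toxin peak.

Regating cannot reveal slow clones that have already caught up. Before rejecting any, I will repeat across 50–300 ng/ml with 90 seconds of repair, staining afterward on ice. I will shortlist clones that leak more than parental cells despite equal calcium-free permeabilization. Other groups' results are inconsistent, so I will confirm my choices by microscopy.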